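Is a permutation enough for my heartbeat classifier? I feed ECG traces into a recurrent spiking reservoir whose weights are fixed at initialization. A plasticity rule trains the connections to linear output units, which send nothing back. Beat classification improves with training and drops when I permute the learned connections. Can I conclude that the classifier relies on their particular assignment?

Best answer: Your scores arise from different weightings of exactly the same reservoir spikes, so yes. Trouble comes when plasticity changes inhibition inside a recurrent circuit. Permuting can then wreck its dynamics, and you need a never-trained network with the same final excitation/inhibition balance to judge the wiring. Your learning happens entirely downstream, where neither training nor permutation can alter reservoir activity. Go ahead and repeat the permutation many times, score held-out beats, and report where the intact classifier falls relative to that distribution.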